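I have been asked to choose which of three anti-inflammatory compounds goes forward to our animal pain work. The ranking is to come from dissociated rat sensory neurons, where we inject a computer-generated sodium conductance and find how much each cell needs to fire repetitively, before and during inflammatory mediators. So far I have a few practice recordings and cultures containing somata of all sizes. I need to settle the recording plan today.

Most people would patch small neurons, the likely nociceptors. But those already sit near their tipping point, so every compound could look ineffective. I will use transiently spiking cells above 30 µm, where mediators should roughly halve the threshold. Evidence for this is limited, so a vehicle pilot comes first. I will find the minimum conductance per picofarad giving more than three spikes at each condition's own rheobase, scoring zero if none is needed. Ratios on a log scale fail there, so I will rank compounds by how much they shrink the absolute drop, allowing for baseline.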